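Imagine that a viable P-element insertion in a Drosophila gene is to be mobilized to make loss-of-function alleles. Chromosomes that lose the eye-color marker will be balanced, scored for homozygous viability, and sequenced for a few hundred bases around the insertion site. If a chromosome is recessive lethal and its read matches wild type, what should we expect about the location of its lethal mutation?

These data arise when transposase cuts out the element and the cell repairs the break. Viability then reports on the whole recovered chromosome, while the read reports on a few hundred bases. Together they place the lesion outside the read, which leaves both the rest of the gene and the rest of the chromosome open.

Indeed, a lethal excision without a remnant can be allelic to the target and carry a tiny indel 1–2 kb away. The evidence is limited to one insertion at *acal*, and neither the origin nor the effect of those indels is settled. The method therefore follows from what each test can see.

1. A spanning deficiency uncovers recessive lesions throughout its interval, so cross both excision and parent to it. If both complement, outcross, and accept an unrelated mutation when the lethality recombines away. If only the excision fails, continue.
2. The interval may contain several genes, so test independent alleles and mutations in the neighbors.
3. Balancer DNA would mix a second sequence into the reads, so use a GFP balancer and extract from nonfluorescent embryos.
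4. A few bases make no visible difference on a routine gel, so sequence every amplicon across the transcribed region and flanks, about 5 kb for a small gene.
5. Stocks already differ from the reference, so also compare with the parent, background strain and other alleles.
6. PCR can introduce errors, so confirm unique changes in an independent reaction. A confirmed change may be harmless and remains a candidate. If none appears, try extending the window first.
7. Test transgenic rescue. A construct supplies a whole region, so success implicates that region without identifying bases. Normal transcript levels cannot exclude a defect, since faulty RNA can be abundant.

The clean read cannot choose between an allele and a background mutation. Keep the chromosome and set up the deficiency cross.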